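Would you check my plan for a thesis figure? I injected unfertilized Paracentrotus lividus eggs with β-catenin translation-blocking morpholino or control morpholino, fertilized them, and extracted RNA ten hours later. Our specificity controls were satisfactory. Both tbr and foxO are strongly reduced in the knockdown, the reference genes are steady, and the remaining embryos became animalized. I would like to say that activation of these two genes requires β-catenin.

You can say that. Trouble arises when the block starts after fertilization: roughly 20 minutes of translation supplies enough β-catenin for about normal skeletogenic qPCR signals, even in embryos that end up animalized. Your morpholino was already inside the eggs when sperm arrived, so that early supply was blocked and the dependence could show.

Normalize to your reference genes, calculate fold changes against the control morpholino, and plot each biological replicate. State the injection time in the legend, and report that both genes require β-catenin, whether directly or indirectly.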